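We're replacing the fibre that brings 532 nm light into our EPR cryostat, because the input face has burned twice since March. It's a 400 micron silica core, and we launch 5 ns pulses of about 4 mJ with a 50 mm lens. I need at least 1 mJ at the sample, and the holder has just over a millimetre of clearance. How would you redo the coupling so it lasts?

I'd move to a 600 micron silica core, launch about 2 mJ, and put the face beyond the focus of a longer lens. Your 50 mm lens can make a spot far smaller than the core, so the local fluence is probably many times the 3 J/cm² you'd get by filling it evenly.

- Choose silica-clad, 0.22 NA fibre with a polyimide coating. It's typically about 0.7 mm overall, but check that your route allows its bend radius.
- Use a 100 to 150 mm lens, with the diverging beam filling 70 to 80% of the core, so the focus stays outside the glass. If the air sparks, lengthen the focal length.
- Specify a high-power, air-gap SMA connector, since epoxy near the face chars. Keep it clean and covered.
- Attenuate with a half-wave plate and polariser, which preserves the beam profile, and align at microjoule energies.

Expect roughly 70 to 80% transmission, or about 1.5 mJ out. Measure it before installation, then turn the input down to what the sample needs. Recheck periodically, because falling transmission warns of damage.

If the beam has hot spots or the face burns again, add a homogeniser before the lens. An 800 micron core gives more margin if the route is nearly straight and its coated diameter fits. Order some spare length so you can repolish the input.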